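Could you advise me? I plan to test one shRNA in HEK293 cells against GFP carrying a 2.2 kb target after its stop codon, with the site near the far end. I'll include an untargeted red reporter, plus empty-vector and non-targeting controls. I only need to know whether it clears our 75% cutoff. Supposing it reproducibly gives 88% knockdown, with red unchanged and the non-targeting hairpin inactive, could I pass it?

Most people would worry about poor transfection, but your steady red signal answers that.

What catches my eye is that the layout could contribute to the reading. When a measure responds to something incidental, it can manufacture a finding, much as enlarged brain cavities possibly link spinal fluid proteins to MRI signals by distorting both. In your assay, long inserts can understate knockdown, and distant sites tend to look weaker.

To produce a wrong decision, though, that error must carry a hairpin across the cutoff. It pushes knockdown downwards, so it can fail a good hairpin, and yours would have passed despite it. You also aren't ranking it against others.

So yes, pass it. Keep the reporter you have, read both colours at 48 hours, normalise green to red relative to empty vector, and record the hairpin as clearing 75%.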